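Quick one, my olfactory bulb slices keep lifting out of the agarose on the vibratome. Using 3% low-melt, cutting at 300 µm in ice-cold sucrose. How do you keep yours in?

The usual culprit is a film of liquid between the bulb and the agarose, so blot the tissue just before embedding. Your 3% and 300 µm are both reasonable. In order, I'd try these:

1. Wick off the sucrose with filter paper, then swirl the bulb gently in molten agarose at about 37 °C and transfer it to fresh agarose in the mould. Agarose that has started to gel won't grip. Set it fully on ice.
2. Peel away loose meninges with fine forceps, since they catch on the blade and drag the bulb out.
3. Use a new blade and slow the advance to about 0.05 to 0.1 mm/s, with around 1 mm amplitude.
4. Trim the block short and wide, leaving 2 to 3 mm around the tissue, so it can't flex.

Watch one cut to tell which you need. A clean gap opening around the bulb suggests wet tissue, a trailing strand means meninges, and tissue bulging ahead of the edge points to the blade or speed.

If it still lifts, leave the bulbs attached to some forebrain, glue the tissue directly to the stage with an agar block behind it, and cut horizontally. For patching, intact slices that only shed their agarose after the cut are perfectly usable under a harp.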